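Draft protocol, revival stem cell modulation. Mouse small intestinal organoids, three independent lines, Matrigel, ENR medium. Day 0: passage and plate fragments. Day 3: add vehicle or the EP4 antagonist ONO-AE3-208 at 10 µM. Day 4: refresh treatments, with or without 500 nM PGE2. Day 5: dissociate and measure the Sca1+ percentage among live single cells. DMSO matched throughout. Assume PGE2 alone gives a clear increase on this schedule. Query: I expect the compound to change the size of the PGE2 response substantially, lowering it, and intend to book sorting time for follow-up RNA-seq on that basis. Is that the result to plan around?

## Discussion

The first thing I need is for EP4 to carry the response. PGE2 has four receptors, but in mouse intestinal epithelium EP4 is the main route to the YAP-associated regenerative state that Sca1 marks. Since a clear PGE2 response is given, there is a window to inhibit, and I see little reason to expect another receptor to sustain most of it.

Next I wonder whether 500 nM agonist could outcompete the drug. ONO-AE3-208 has low nanomolar affinity for EP4, broadly comparable to that of PGE2, and it is present in twentyfold excess. It also gets a day's head start and is refreshed at stimulation. Matrigel should be little barrier to a small molecule, and ENR normally lacks serum that could soak up much of it. I would expect substantial blockade.

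At 10 µM the compound may also engage other prostanoid receptors, notably EP3. That limits how strictly an effect can be assigned to EP4, but it gives me no good reason to predict a preserved or larger response.

Could something else raise Sca1 and hide the inhibition? Passage injury can induce it, but the organoids have three days to recover before treatment, and all arms share that history. Drug stress or a shifted baseline would show in the antagonist-only arm, while matched DMSO and live gating cover the obvious technical problems. The design therefore allows the right comparison, which is the PGE2 increment with antagonist against the increment with vehicle, within each of the three lines.

None of these concerns overturns the expectation. I am fairly confident that the compound will substantially reduce the PGE2-induced rise in Sca1-positive cells, though not necessarily abolish it. That is the result I would plan around, so I would run the protocol as written and book the sorting time.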